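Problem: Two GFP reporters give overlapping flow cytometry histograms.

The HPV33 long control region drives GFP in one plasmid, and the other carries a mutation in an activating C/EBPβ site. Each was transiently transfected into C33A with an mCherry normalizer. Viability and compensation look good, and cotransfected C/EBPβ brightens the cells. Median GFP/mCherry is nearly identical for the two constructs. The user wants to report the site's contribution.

Put the same plasmid preparations into HeLa, and ideally primary keratinocytes, alongside C33A. A site contributes only where its factor and coactivators are available, whichever instrument reads the signal. Mutations of this kind can reduce activity roughly fourfold in responsive cells yet leave C33A unchanged. Low BRM and BRG1, the ATPases of SWI/SNF, are a possible cause that would take restoration experiments to establish. Support is limited, especially for HPV33 in keratinocytes, and is inconsistent across labs, so let your side-by-side run decide.

Include a known activating-site mutant in every host. Brightening with excess C/EBPβ cannot replace it, because that response may bypass the site. A working repressive site is also no evidence of activation. Collecting more events will only sharpen the same overlap.

Next, confirm by gel shift that the mutation abolishes binding. If it does, and the plasmids separate in HeLa, report the site's function as dependent on cell type. To claim no meaningful effect in C33A, set an equivalence margin before new independent transfections and require the ratio's 90% confidence interval to lie within it.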